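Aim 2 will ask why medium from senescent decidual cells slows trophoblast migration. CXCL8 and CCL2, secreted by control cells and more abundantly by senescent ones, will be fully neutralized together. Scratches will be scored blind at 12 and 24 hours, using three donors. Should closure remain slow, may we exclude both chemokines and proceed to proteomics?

Review: This aim treats the absence of a factor as equivalent to its normal level. That fails for any function with an optimum, because performance falls on either side of it. Senescent medium may put the cells above their chemokine optimum and the antibodies below it. The proteomics would then be searching for a cause you had already found and rejected.

The evidence is limited, but trophoblast migration probably depends on baseline CXCL8 and CCL2 and is inhibited by an excess. Please rewrite the aim around removing that excess. Titrate single and combined antibodies in the scratch assay, at 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, in senescent and control media with matched isotype. Adjust the range for each donor's chemokine load. If controls slow and nothing rescues, test lower and intermediate doses before excluding either chemokine.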